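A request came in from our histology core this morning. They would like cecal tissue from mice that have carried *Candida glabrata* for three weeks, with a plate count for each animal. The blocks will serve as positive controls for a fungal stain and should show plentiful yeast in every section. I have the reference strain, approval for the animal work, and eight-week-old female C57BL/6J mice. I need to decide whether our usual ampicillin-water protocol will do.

I should use the ampicillin protocol as it stands. I would avoid it if the question involved resident bacteria, as when a mutant's fitness depends on competing with them. In that case I would pilot plain water, expecting either roughly 10³ CFU/g in the cecum or clearance. Three-week untreated carriage has support from just one facility, and results elsewhere are mixed, so it needs checking locally.

These blocks are staining controls, however. Nobody will draw conclusions about the microbiota from them, and sparse carriage would leave most sections empty. Raising the burden is what the job calls for.

1. I will keep the acclimated mice in filter-top cages on standard chow. They will get ampicillin at 1 mg/mL in their water, starting before dosing and continuing to the end, with regular bottle changes.
2. On day 0, I will gavage 10⁸ cells once and plate the leftover suspension to confirm viability. Separately housed mice will get buffered saline and supply negative tissue.
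3. I will take stool from each animal on days 1, 3, 7, 10, 14, 17 and 21. The later samples matter most, since the first may contain the dose in transit.
4. I will homogenize weighed samples and plate serial dilutions on chromogenic Candida agar. On day 21, I will divide each cecum, fixing one portion with its contents in place and weighing the other for plating.
5. I will work out CFU/g as colonies × dilution factor × homogenate volume ÷ (volume plated × grams sampled), using one colony on the least diluted plate to define the detection limit.
6. I will record each log burden and the fraction of mice positive, and confirm that the controls grew no yeast.

Before handing over the batch, I will ask the core to stain a few sections to confirm that yeast are easy to find. The labels will state that the tissue came from ampicillin-treated mice.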